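Dear student,

An addition tells you little when the system already has its own supply. Consider tobacco cell lysate, to which people add an engineered enzyme to load an unnatural amino acid onto transfer RNA. Azido-phenylalanine gets into protein even without that enzyme, probably because the plant's enzymes load it. Equal yields with and without the addition could therefore mean either a dead enzyme or a masked one. That brings me to your plan.

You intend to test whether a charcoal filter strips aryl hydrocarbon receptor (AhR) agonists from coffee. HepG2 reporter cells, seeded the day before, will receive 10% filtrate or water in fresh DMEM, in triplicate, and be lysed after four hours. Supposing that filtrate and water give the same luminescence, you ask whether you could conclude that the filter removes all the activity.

You could not. Your filtrate corresponds to the engineered enzyme, and your medium to the lysate that does the job unasked. DMEM activates AhR, so agonists passing through the charcoal might add nothing visible, and you would overrate the filter. You have one advantage over the lysate workers, since you can take your competing source away.

Do so, because even DMEM kept in darkness can drive this reporter some 200–300-fold above phosphate-buffered saline (PBS). Adding 10% fetal bovine serum lowers that too inconsistently to help. Rinse the cells, then give water, unfiltered coffee and filtrate at 10% in warm calcium- and magnesium-free PBS for four hours. Include a known agonist, and run everything with and without the antagonist CH-223191 at 10 µM. Then repeat in pure adult human serum before calling the filtrate inactive. Its background is also low, but some agonists work much better there, and rankings can reverse.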